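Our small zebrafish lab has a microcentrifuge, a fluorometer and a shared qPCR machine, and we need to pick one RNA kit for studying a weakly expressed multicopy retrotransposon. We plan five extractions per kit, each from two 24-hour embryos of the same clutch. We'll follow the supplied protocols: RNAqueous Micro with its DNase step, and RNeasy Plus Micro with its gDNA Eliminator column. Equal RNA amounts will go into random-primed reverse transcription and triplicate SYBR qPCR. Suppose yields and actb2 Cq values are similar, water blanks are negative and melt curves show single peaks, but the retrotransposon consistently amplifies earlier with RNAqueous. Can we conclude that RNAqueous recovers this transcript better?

Your controls deal with several possible explanations. Similar yields and actb2 Cq values argue against a large difference in RNA input or inhibition, negative water blanks make contaminated qPCR reagents unlikely, and single melt peaks argue against primer dimers. A consistent shift across five extractions from one clutch is also unlikely to come from pipetting or embryo variation.

That leaves the question of which template is amplifying, since the kits remove genomic DNA differently, one by digestion and the other by column binding. Two 24-hour embryos contain on the order of 50,000 cells. If your primers match, say, 100 copies per haploid genome, each extraction starts with about ten million DNA targets. Even 99.9% removal would leave ten thousand. A weak transcript averaging 0.1 to 1 copy per cell would supply only 5,000 to 50,000 molecules, before losses in reverse transcription. These figures are illustrative, but they show that two kits could both remove DNA well and still differ by a cycle or more through carryover alone.

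None of your controls would reveal this. The actb2 transcript is so abundant relative to its gene copies that residual DNA would barely move its Cq. Water blanks contain no embryo DNA, and a retrotransposon amplicon is usually identical from DNA and cDNA, so it gives the same melt peak. The earlier signal could therefore mean that RNAqueous leaves more DNA, which would make it the worse kit for you.

So no, you can't yet conclude that it recovers the transcript better, because DNA carryover could plausibly explain the whole difference. Run a no-reverse-transcriptase control from every extraction, with matched RNA input and the retrotransposon primers. If these come up at least five cycles after their partners, DNA contributes about 3% or less, and a clear remaining advantage supports RNAqueous. If they come up close behind, give both sets a further DNase treatment and repeat the comparison before choosing.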